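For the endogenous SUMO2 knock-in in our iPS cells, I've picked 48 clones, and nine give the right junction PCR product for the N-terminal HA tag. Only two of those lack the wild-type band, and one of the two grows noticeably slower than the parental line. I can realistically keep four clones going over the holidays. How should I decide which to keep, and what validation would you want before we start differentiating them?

I'd keep the normally growing clone that lacks the wild-type band, plus the three best apparent heterozygotes. Freeze two or three vials of all nine first, and test a thaw if time allows, so that no choice is final. The slow clone can wait in the freezer, since it may have a damaged allele, an unrelated abnormality or poor tolerance of the tag.

To choose the three, amplify across the locus with primers outside the homology arms and sequence both alleles. The apparently wild-type allele often carries an indel, which near the start codon could make it a null. Favour an exact insertion, an intact second allele, parental growth and little spontaneous differentiation. Anchor the primers in unique flanking or intronic sequence, because SUMO2 has processed pseudogenes.

Don't call either candidate homozygous until you have checked copy number by ddPCR or qPCR. A large deletion also removes the wild-type band, and nearby heterozygous SNPs will help reveal copy-neutral loss of heterozygosity. Check for extra donor integrations too if you used a plasmid.

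Before differentiating, I'd want HA and SUMO2/3 blots beside the parental line, using hot SDS lysates with 20 mM NEM. Look for free HA-SUMO2 and a conjugate smear that increases after 30 minutes at 43 °C and collapses after about four hours with 1 µM TAK-981 or ML-792. Overall SUMO2/3 levels should resemble the parent's, and HA staining should be mainly nuclear and present in every cell. Patchy staining calls for subcloning.

The finalists also need a mycoplasma test, STR confirmation, OCT4 and TRA-1-60 staining, sequencing of the top few predicted off-target sites, and a SNP array, which can catch the 20q11.21 gains that karyotyping misses.

Bank those that pass, then pilot your differentiation with at least two clones alongside the parent. If neither homozygote holds up, clean heterozygotes are fine for most pulldowns and imaging.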